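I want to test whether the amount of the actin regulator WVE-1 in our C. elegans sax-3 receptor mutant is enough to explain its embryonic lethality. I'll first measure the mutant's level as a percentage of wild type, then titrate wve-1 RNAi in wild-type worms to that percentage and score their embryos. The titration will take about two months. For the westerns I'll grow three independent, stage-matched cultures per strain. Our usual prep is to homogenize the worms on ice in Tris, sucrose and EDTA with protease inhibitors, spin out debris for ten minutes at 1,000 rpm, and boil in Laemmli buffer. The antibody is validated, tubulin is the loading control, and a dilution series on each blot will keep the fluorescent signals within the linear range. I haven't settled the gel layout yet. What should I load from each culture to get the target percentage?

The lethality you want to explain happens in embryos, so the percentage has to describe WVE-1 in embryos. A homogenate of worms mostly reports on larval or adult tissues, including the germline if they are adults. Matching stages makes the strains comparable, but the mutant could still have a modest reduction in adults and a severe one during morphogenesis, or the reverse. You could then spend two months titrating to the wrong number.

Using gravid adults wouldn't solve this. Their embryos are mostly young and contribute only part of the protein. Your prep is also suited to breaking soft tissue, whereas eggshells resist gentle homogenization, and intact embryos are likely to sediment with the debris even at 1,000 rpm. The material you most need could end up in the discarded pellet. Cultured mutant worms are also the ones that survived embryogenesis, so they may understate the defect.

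Collecting embryos before the mutants arrest deals with the stage, but would the spin be harmless even once they were broken? WVE-1 works at membranes and the actin cortex, and Tris, sucrose and EDTA will not dissolve membranes. Whatever remains attached to large fragments could be thrown away even at low speed. A receptor such as SAX-3 may help decide where WVE-1 sits, so you cannot assume that both strains would lose the same share. The supernatant could then show a change in amount when only the location had changed. Neither tubulin nor replication would remove that bias, and RNAi, which lowers the total, would be matched to the wrong number.

I would therefore load whole, uncleared lysate of stage-matched embryos from each culture, sonicated and boiled in SDS sample buffer. Run all six samples beside your dilution series and take the target from the ratios of WVE-1 to tubulin. Check under the microscope that the eggshells have broken in both strains, and use the same preparation for the RNAi embryos.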